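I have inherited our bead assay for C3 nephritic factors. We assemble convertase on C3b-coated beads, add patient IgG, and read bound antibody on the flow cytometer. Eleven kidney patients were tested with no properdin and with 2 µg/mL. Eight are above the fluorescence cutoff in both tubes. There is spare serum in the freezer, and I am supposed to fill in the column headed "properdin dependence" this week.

I am tempted to write "independent" eight times, but beads only report binding. An antibody that stabilizes convertase only without properdin can lose half its signal and still clear the cutoff. A drop would not settle it either, since independent antibodies also lose binding. For now, I will enter the values and "undetermined."

What I need is function. I will mix each serum equally with normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and then develop lysis, running time courses with and without a properdin inhibitor. Once each condition's control reaches background, I will divide patient lysis by pooled normal lysis. Positive means exceeding that condition's healthy donor mean plus three standard deviations. Activity in both conditions means independent, only with properdin means dependent, and only without it means inhibited. I will confirm with purified IgG in depleted and normal serum, comparing magnitudes.

For support, I will titrate properdin on the beads from zero past half-maximal inhibition. That needs functionally typed references, because ELISA values may not transfer.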